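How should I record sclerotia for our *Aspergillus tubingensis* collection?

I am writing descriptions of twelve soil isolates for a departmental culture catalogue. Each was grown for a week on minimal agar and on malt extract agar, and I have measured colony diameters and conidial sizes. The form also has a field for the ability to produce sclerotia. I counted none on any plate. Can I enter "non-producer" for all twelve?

Best answer: Enter "none observed on these media" for now. Bare plates can hide considerable capacity. In the related *A. niger*, a laboratory strain that ordinarily makes essentially no sclerotia forms them abundantly on malt extract agar containing 1% (v/v) Triton X-100. That response cannot be assumed in your species, so run a pilot.

Pour malt extract agar with 0, 0.05, 0.1, 0.5 and 1% Triton, and repeat the series in a second base such as oatmeal agar. Leave out your minimal agar, because induction fails on Aspergillus minimal and complete media even in *A. niger*. Spread about 25–100 conidia per 9 cm plate, including plates of a responsive *A. niger* strain as a positive control if you can get one.

Incubate at 30°C under consistent lighting, and examine colony margins with a stereomicroscope on days 6 and 14. Record sclerotia per well-separated colony along with colony size, over about three independent runs. Catalogue any positives as "forms sclerotia with Triton X-100", giving the medium. An isolate that stays bare is negative only under the conditions you tried.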